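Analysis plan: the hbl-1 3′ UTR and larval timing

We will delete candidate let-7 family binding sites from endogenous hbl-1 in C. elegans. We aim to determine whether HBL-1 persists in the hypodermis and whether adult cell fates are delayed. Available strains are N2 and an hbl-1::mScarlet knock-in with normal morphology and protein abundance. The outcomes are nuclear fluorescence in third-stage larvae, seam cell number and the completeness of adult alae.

The natural first choice is to edit only the knock-in. However, mScarlet could weaken HBL-1 enough to hide an overexpression defect while leaving morphology and abundance normal.

We will therefore make identical deletions by injecting both strains, comparing each mutant with its own parent. Expression will be the mutant-to-parent ratio of background-subtracted fluorescence in tagged animals, matched for stage and cell type. Conclusions about timing will rest on untagged animals, with tagged animals graded alongside. If RT-qPCR shows similar mRNA changes but tagged mutants have milder defects, we will suspect tag interference.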